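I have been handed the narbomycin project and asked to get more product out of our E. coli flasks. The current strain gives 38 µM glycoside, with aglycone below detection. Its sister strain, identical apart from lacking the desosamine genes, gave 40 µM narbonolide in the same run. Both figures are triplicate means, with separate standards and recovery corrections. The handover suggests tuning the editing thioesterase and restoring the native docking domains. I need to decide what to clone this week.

Full conversion would mislead me if adding the sugar genes had dragged down total polyketide output. In that case I would first delete the host pathways competing for the TDP-sugar precursor. Here, though, glycoside plus free aglycone is 38 µM against the sister strain's 40 µM, a ratio of 0.95. Essentially nothing has been lost, so the synthase is the sensible target. I will clone the thioesterase and docking domain constructs as suggested, grow each beside its parent in biological triplicate, and keep whichever raises narbomycin titre.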